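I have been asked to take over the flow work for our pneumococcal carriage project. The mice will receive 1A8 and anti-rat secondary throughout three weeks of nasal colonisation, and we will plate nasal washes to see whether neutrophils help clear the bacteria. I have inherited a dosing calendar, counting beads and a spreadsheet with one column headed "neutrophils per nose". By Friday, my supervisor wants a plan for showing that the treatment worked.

I should report Siglec-F+ and Siglec-F− neutrophils separately at every harvest. Both live in the nose, and dosing for this long can suppress the positive cells while the negative cells fall only some of the time. That single column would then understate one loss and exaggerate the other, leaving me unable to say what our colony counts had tested.

I need nasal tissue on days 7, 14 and 21, with colonised isotype controls each time and uncolonised mice as a baseline. Blood will not do, as the Siglec-F+ cells are nearly all extravascular. I will inject fluorescent anti-CD45 intravenously shortly before culling, and keep lungs as separate samples if the inoculum reaches them.

Our dosing will mask surface Ly6G, so I will stain it after surface staining, fixation and permeabilisation. My gate will contain live, single, CD11b+ Ly6G+ leukocytes without the injected label. A fluorescence-minus-one control will place the Siglec-F division, and I will count Siglec-F+ Ly6G− cells as eosinophils. I must check that the inherited panel dumps neither Siglec-F nor CD11c. To confirm identity in controls, I will look for raised CXCR2, CD11c and CD49d and reduced CD62L on the positive subset.

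The spreadsheet needs percentages and bead-derived counts for both subsets, by tissue and day, with totals alongside. Each gets its own depletion estimate, 100 × (1 − mean treated count / mean isotype count that day), its own confidence interval and its own pass or fail.

Suppose only the positive cells stay down. Unaltered carriage would then leave the negative cells' role open. Heavier carriage would point towards the positive cells, though I could not give them sole credit with an antibody that binds both.

I will tell my supervisor that this pattern rests on little evidence and is not seen uniformly elsewhere. Both subsets might fall in our hands, and the time course will check that.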